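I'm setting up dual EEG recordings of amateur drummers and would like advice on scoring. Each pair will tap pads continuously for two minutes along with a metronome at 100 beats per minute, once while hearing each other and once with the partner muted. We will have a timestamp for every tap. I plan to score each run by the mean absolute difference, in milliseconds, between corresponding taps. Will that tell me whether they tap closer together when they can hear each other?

Yes, that score answers your question.

Scores become misleading in games where partners respond to a go cue and win if their gap is below an eighth of their summed response times. There, reacting as fast as possible often wins, and waiting buys a wider margin. Results on those games differ between labs, so anyone running one should check pilot response times and gaps.

Your drummers tap continuously at a set tempo, and you measure the gap itself. They have no go cue to race and no margin that grows when they wait. A 20 ms difference counts as 20 ms in either condition.

Match the two players' taps by beat, take the absolute difference for each beat, and average within each run. Then compare the audible and muted runs within pairs, treating the pair as the unit of analysis. Both runs share the metronome, so the muted run shows how close they come by following it alone. Go ahead with raw asynchrony as planned, with no speed penalty.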